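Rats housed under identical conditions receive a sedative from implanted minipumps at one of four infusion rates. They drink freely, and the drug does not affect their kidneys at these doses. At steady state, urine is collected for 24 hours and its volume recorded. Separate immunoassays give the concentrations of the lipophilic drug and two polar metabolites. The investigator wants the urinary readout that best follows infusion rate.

**1. Will micrograms per day follow infusion rate better than micrograms per millilitre?**

Often it will do worse. Identical housing and full-day collection already even out much of the dilution. Multiplying by volume imports collection error and leaves metabolic and assay variation untouched. The lipophilic drug is especially vulnerable because its concentration may hardly respond to urine flow.

**2. A polar metabolite has an R² near 0.6. Is dilution to blame?**

That does not follow. Even polar compounds may gain only a few hundredths from conversion, or lose. Evidence for that size is limited, so test each analyte.

**3. How should the investigator decide?**

First check whether volume changes with infusion rate, since conversion would then alter the signal too. Using detected values, subtract group means from log concentration and log volume, and regress the concentration residuals on the volume residuals. Multiplication reduces log-scale scatter only if the slope is below −0.5. Then fit both readouts against dose in the same rats, bootstrap rats within groups, and keep concentration unless R² convincingly improves.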